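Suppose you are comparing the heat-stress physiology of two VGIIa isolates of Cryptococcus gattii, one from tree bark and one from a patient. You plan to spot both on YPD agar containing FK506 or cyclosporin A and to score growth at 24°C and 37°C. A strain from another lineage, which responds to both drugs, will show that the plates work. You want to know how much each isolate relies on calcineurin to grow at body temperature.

**1. If both drugs barely slow an isolate, can you conclude that it hardly needs calcineurin?**

No. The conclusion is tempting because the drugs act through different binding proteins, and your control responds to both. Yet there is a tolerant VGIIa strain in which deleting the calcineurin catalytic subunit clearly impairs growth on agar at 37°C, while the drugs have only a modest effect. The gap is less distinct for cyclosporin A. Your isolates may or may not behave that way, so test them by deletion.

**2. What should you set up, and why are plates not enough?**

Make two independent catalytic subunit deletion mutants of each isolate and of the sensitive control. Spot fivefold dilutions of mutants and parents on YPD with no drug, 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Incubate at 24°C and 37°C for 48 hours. Also start triplicate shaken YPD cultures at 0.2 OD600/mL and follow them at both temperatures for 96 hours.

The setting matters. Mutants of that tolerant strain grow and survive better on agar at 37°C than mutants of sensitive strains, so its lower need there is real. In shaken liquid at 37°C, they are about as impaired as other C. gattii calcineurin mutants. Report both assays, since neither is known to be the more accurate.

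**3. Could a drug replace the mutants in later work?**

It could if it passes a check. Repeat the spotting with vehicle, the standard dose and a higher soluble dose, each with and without pretreatment. Accept a treatment only if it lowers the parent to the untreated mutant's level and does no further harm to the mutant at either temperature. Extra harm matters because FK506 might have a second target. If nothing passes, stay with deletion. For the bark and patient isolates, base the comparison on how far each one's mutants fall below their own parent, on agar and in liquid.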